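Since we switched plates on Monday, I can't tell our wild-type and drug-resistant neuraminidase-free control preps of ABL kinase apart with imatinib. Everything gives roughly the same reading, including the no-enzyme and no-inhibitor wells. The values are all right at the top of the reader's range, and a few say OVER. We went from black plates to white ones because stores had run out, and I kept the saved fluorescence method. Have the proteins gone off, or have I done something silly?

Your proteins are very probably fine, and the detector is saturating. White plates reflect far more light than black ones, so the saved gain is now too high. Even your no-enzyme wells are at the ceiling, which dead kinase wouldn't explain. It's an easy thing to be caught by.

1. Borrow black plates if you can, since your saved method should then work unchanged.
2. Otherwise, copy the method and lower the gain until the brightest control reads about 70 to 80% of maximum. Depending on your assay, that could be the no-enzyme well. Keep the gain fixed across plates.
3. Check the plate definition and read height, then run buffer-only, no-enzyme and no-inhibitor wells. You want them all on scale, with the last two clearly separated.
4. Repeat the imatinib titration on both preps, roughly 1 nM to 30 µM at your usual ATP concentration. The resistant curve should sit well to the right again.

If the controls are on scale but barely separate, the white plates' background may be too high, so wait for black ones. Only suspect the ATP or enzyme if black plates fail too.

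The saturated readings since Monday can't be rescued, but if you still have a recent plate with a stable, stopped endpoint, try rereading it at lower gain.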